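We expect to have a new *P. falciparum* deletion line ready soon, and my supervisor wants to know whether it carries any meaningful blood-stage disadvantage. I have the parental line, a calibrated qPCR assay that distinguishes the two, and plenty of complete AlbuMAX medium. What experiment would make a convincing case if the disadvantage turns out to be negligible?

Most people would start with a long AlbuMAX competition and trust a steady ratio. However, a deletion that barely registers there can cut the mutant-to-parent ratio almost in half each cycle in human serum, so test yours in both at once.

Acclimate each line to 0.5% AlbuMAX II and to 10% serum, then combine equal numbers of rings in duplicate wells. Track the mutant fraction, p, from mixing through five to eight cycles. The decline in ln[p/(1−p)] per cycle is the cost. Tell your supervisor it is negligible in these media only if both estimates are tightly near zero.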